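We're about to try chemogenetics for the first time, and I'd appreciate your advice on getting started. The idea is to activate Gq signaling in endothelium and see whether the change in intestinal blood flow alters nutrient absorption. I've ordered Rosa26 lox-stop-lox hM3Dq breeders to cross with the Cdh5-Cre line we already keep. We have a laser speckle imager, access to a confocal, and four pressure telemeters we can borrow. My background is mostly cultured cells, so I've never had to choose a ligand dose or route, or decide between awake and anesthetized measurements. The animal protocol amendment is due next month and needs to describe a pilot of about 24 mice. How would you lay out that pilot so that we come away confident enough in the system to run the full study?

If your Cdh5-Cre is constitutive, I'd switch to adult-induced Cdh5-CreERT2. JAX 033055, and possibly other constitutive strains, also recombines in nodose and dorsal root ganglion neurons, where hM3Dq could alter gut flow and motility independently of endothelium.

I'd use 12 double-positive mice and 12 Cre-negative littermates, balanced by sex, all receiving tamoxifen, then deschloroclozapine and vehicle after three weeks' washout.

Use four per genotype for terminal dose finding, imaging exposed, warm, moist jejunum by speckle under isoflurane. Try 1, 3, 10, 30 and 100 µg/kg intravenously.

Implant telemeters in two per genotype, allow ten days' recovery, and escalate subcutaneous doses awake. Body-wide endothelial activation could cause hypotension that reduces gut flow, so specify stopping criteria.

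In the remaining six per genotype, compare oral xylose absorption awake after subcutaneous ligand or vehicle, a week apart, then confirm flow terminally at that dose.

Check receptor expression in gut, both ganglia (with NeuN) and leukocytes, which constitutive Cdh5-Cre also targets. Proceed if neurons are negative and flow changes reproducibly, only in double-positive mice, with little pressure change.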